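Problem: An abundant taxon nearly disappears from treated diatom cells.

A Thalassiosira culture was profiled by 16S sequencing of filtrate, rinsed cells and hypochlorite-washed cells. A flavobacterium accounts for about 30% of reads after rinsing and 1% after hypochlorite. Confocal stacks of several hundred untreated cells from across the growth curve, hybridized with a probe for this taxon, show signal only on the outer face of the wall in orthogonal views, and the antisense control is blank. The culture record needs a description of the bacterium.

Depletion by bleach can mislead when it is the only evidence of location. A bacterium that replicates inside algae can show a similar fall, possibly through damage to internal DNA or removal of an abundant extracellular stage. A taxon known only from its reads is therefore reported as closely associated, with its location unresolved.

Here the bacterium has already been located. The specific probe places it outside the wall, the orthogonal views distinguish that position from the interior, and the blank control argues against nonspecific binding. The imaged cells were never bleached, so the treatment cannot have erased an internal signal. They were also numerous and drawn from different growth phases, which makes an overlooked internal stage unlikely.

Go ahead with the ordinary interpretation and record it as a surface-attached epibiont. A suitable entry is: "This flavobacterium attaches to the outer wall, as shown by taxon-specific hybridization and confocal microscopy. Its decline from about 30% to 1% of reads after hypochlorite is consistent with that location." No further troubleshooting is needed.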